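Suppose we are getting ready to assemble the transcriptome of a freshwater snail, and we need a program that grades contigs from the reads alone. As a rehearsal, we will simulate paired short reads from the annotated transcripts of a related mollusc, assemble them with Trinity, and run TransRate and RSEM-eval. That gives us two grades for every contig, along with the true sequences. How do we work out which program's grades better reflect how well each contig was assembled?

You will need two correlations per program. In assemblies of simulated short reads, even accurate contigs can receive bottom scores, and that group can decide who wins. With default SOAPdenovo-Trans assemblies, RSEM-eval trails TransRate until the group is removed, and then it leads. For our Trinity assembly, that is a risk to check, and we can't assume its size or direction.

Match contigs to true transcripts by reciprocal best BLAST hit. Take nucleotide precision P and recall R, and calculate F = 2PR/(P + R). Now plot each grade against F and look for a band along the bottom. Try TransRate's minimum and RSEM-eval values at or below zero as cutoffs, checking them against your plots.

Here is the step to remember. Calculate each Spearman correlation on everything, then again after removing contigs flagged by either program. Give your rule, your counts and a paired bootstrap interval for each gap. Never show only the filtered version, since you selected it using the very grades under test.

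If the order and gap hold, report the full result as robust. Otherwise, present both and say that the verdict depends on the bottom group.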